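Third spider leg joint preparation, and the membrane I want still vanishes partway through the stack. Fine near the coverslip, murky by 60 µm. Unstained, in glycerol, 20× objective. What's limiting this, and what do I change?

My best bet is spherical aberration from refractive index mismatch, assuming your 20× is a dry objective. Glycerol is about 1.47 against air's 1.00, so the focus degrades with depth, especially at high numerical aperture. Use a glycerol or multi-immersion objective with the collar set accordingly and the correct coverslip, usually 0.17 mm.

The other likely cause, and the first if you already use glycerol immersion, is scattering and absorption by overlying cuticle and muscle. To distinguish them, compare an exposed edge at 60 µm with a covered region at that depth. If both are murky, blame the optics. If only the covered one is, blame the tissue. Also scan a fresh area from the bottom up, which will reveal any bleaching.

For tissue losses, remove the muscle and infiltrate through graded glycerol, finishing overnight. If it stays cloudy, dehydrate a spare in ethanol and clear it in methyl salicylate, allowing for shrinkage and using oil immersion. Try 488 or 561 nm excitation too, since both penetrate better than 405 nm. Raising power with depth helps dimness but won't fix blur.

The cheapest fix for either problem is to split the joint lengthwise and mount the membrane directly against the coverslip, with spacers to prevent crushing.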